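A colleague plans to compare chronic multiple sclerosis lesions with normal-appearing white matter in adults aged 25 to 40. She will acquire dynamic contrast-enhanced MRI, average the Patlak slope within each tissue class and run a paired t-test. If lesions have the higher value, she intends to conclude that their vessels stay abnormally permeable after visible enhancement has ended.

The pairing is sound, but the conclusion goes beyond the measurement. At low leak rates, the slope approximates permeability multiplied by the vessel surface in a volume of tissue. A lesion could differ in either.

She should also extract the intercept, fractional plasma volume (vp). Regions with steeper slopes often have higher vp in elderly brains. Reports differ across labs, and the pattern isn't established in younger people, so she should look at both directions in her own patients.

Her reference regions should lie about as far between ventricle and cortex as the lesions do. She should then estimate the tissue effect in a repeated-measures model, and again in that same model with regional vp added. A sizeable change would show that her answer rests on the adjustment.

The second estimate is no permeability measurement either, since equal plasma volumes can come with quite different surfaces when vessel widths differ. Its disappearance would not exclude leakier walls, nor would its persistence demonstrate them.

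I recommend going ahead, with vp and both estimates reported and the claim narrowed to leakage per tissue volume.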